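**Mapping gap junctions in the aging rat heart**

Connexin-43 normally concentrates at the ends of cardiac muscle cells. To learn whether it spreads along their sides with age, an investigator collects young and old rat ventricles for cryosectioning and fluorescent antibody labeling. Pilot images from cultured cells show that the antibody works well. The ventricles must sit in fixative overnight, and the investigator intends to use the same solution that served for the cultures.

A fixative proven on cultures may fail in myocardium. Glyoxal recipes for cells contain acetic acid, which in mouse heart can remove more than half of the connexin-43 contrast. Begin instead with 3% glyoxal alone: combine 7.5 mL of 40% stock with 92.5 mL PBS, perfuse, and immerse overnight at 4°C. Treat acid and ethanol as optional variables, each tested separately. Because the evidence is sparse and comes from mice, verify the choice in rat by comparing peak-to-valley intensity across junctions against brief and overnight paraformaldehyde fixation.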